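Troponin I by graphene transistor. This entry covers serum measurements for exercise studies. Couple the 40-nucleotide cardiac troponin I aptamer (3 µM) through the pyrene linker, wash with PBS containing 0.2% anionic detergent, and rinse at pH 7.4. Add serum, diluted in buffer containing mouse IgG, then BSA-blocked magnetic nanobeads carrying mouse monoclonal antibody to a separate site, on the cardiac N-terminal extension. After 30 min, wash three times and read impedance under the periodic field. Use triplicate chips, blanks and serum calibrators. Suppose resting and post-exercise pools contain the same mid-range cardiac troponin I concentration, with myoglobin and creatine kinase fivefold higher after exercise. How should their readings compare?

To reach your final number, troponin must be captured by the aptamer, bind a bead through its cardiac extension and hold that bead through three washes. Losses to tube walls, incomplete capture and washing should be similar for both pools and largely covered by your serum calibrators.

Myoglobin and creatine kinase can greatly outnumber troponin, and some may adsorb to the graphene. That mainly shifts the static impedance, however. To change the field-driven signal, they would have to retain beads or cover a substantial share of the aptamers. Neither resembles troponin, and even at fivefold they remain a tiny part of the serum protein already contacting the chip. Skeletal troponin I released by exercise lacks the cardiac extension, while your mouse IgG absorbs the anti-mouse antibodies that might otherwise bind beads.

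Troponin could also be captured but go uncounted if its N-terminal extension is clipped, or phosphorylated within the epitope. To separate the pools, that would have to affect your antibody's particular site in substantially different fractions of their troponin. It would be worth investigating if an unexpected gap appeared, but nothing given establishes such a difference, and modification common to both pools would affect them equally.

The two pools should therefore give essentially the same mid-range reading, within chip-to-chip scatter and clearly above the blanks. The fivefold rise in myoglobin and creatine kinase should not appreciably raise the post-exercise result.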